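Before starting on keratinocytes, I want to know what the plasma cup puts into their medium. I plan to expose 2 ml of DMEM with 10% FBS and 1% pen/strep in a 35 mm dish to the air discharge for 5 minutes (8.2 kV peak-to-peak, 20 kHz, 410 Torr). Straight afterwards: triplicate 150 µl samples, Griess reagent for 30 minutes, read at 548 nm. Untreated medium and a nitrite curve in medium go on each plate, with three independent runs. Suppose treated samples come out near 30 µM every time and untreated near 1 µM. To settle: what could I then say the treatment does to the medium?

An air discharge makes nitrogen oxides, which dissolve to give nitrite and nitrate, so tens of micromolar nitrite after 5 minutes is chemically reasonable. Griess reagent reports the nitrite.

Could the serum be producing the signal instead? Protein can add turbidity in the acidic reagent or reduce colour yield. But the untreated medium and the standards contain the same 10% FBS, so those effects are already in the baseline and the calibration. To fake the rise, plasma would have to alter the serum enough to mimic 29 µM nitrite, which is roughly a few tenths of an absorbance unit and a visible pink. Oxidised protein absorbs very little at 548 nm, and haze on that scale would mean obviously cloudy wells. Ordinary serum interference is far too small to account for the difference, so there is no need to deproteinise.

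The expected reading also sits comfortably within the usual linear range of the assay. Triplicates cover pipetting error, while agreement across three independent runs shows that the discharge delivers a consistent dose.

I could therefore say that 5 minutes of treatment at these settings reproducibly raises nitrite in complete DMEM from about 1 µM to about 30 µM, measured straight after exposure. That is a net gain of roughly 60 nmol per 2 ml dish, and shows that the plasma delivers reactive nitrogen species into the medium.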